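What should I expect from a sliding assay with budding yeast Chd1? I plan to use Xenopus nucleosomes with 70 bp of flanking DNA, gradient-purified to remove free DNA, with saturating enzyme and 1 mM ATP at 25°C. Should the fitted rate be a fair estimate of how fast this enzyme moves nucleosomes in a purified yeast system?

Best answer: People will warn you about free DNA competing for enzyme, but your gradient removes it.

I'd look at the step from a mixed-species reaction to a claim about yeast. Homologous substrates can differ at contacts that affect an enzyme's activation, so clean curves and sensible regulation needn't mean a native rate.

Your vertebrate histones differ appreciably from the ones Chd1 normally meets. Another yeast remodeler, INO80, slides Xenopus nucleosomes about 45-fold more slowly than yeast ones at 10°C, probably because they favor a ground state, and yet senses flank length normally. Expect sliding, then, but suspect that your rate could be an underestimate. The INO80 result can't tell you the size or even the direction of any effect on Chd1.

Treat histone species as a variable and measure it. Make a small batch with all four yeast histones on identical DNA. Xenopus H4 is a validated shortcut for INO80, but needs its own check for your enzyme. Compare the substrates under the same single-turnover conditions, for example 10 nM nucleosomes with saturating Chd1, cooling both to 10°C if you can't sample the rise. If the rates agree, your stock is adequate for this measurement. If they differ, use the yeast histones.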